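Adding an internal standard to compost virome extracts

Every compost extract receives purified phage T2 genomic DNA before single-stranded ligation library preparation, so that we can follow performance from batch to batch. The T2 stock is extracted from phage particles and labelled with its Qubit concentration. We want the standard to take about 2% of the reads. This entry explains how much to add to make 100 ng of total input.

Qubit appears to under-read glucosylated, hydroxymethylated DNA, by about threefold in T4, and T2 carries similar modifications. Ligation recovers such DNA fairly well, so dosing by the label could give nearly 6% of reads.

1. Remove RNA and free nucleotides, because they inflate absorbance.
2. Measure the stock by absorbance and add 2 ng on that basis, which avoids the dye error.
3. For earlier batches, multiply the labelled dose by T2's absorbance-to-Qubit ratio divided by that of ordinary DNA. Measure this yourself, since T4's approximate factor may not transfer exactly.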